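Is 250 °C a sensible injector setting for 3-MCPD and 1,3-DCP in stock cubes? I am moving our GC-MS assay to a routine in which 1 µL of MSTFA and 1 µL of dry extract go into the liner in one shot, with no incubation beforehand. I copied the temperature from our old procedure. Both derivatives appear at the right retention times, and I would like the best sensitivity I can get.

Try 100 °C. The reaction now happens in your liner, and MSTFA, boiling around 130 °C, probably departs too soon at 250 °C. Going much colder hurts reaction and transfer. Even at the optimum, you may get only around two-fifths of the signal from a standard fully derivatized in a vial. For more, program the injector from 60 to 250 °C at 2 °C/s, with the split closed for 120 seconds. Other people's results are mixed, so run replicates either side of 100 °C and judge absolute areas, since isotope ratios mask the change.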